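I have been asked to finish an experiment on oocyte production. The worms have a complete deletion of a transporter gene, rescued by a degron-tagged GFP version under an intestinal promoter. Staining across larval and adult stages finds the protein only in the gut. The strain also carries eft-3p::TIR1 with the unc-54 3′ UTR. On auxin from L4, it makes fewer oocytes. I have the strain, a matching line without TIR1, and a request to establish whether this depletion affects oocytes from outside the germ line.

My first thought is about the driver. It can strongly degrade tagged proteins in germ cells even though it was built for the soma. The evidence is narrow, involving one target and long exposure, and other labs' experience varies. Anyone whose target sits in both compartments should check germ cell levels directly and compare germline-only depletion with single-tissue somatic depletion.

Does that apply to my strain? The native gene is deleted, and the only source of transporter is the intestinal transgene. The staining agrees at every stage I will treat. There is no germline pool to lose, so any TIR1 in germ cells cannot explain the result by removing this protein. An ordinary depletion experiment will answer the question.

1. I will synchronize both lines and split them at L4 between auxin and vehicle plates, keeping food and temperature the same.
2. I will image the intestine with fixed settings to confirm depletion. Gut autofluorescence is substantial, so I will subtract background from untagged worms and express the remainder relative to the tagged line without TIR1.
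3. I will look at the untreated TIR1 animals as well, because this driver can remove some somatic protein without auxin.
4. I will count oocytes at the same adult age in all four groups, with the labels hidden, and repeat on separate days.
5. I will compare the effect of auxin between the two lines, which separates transporter loss from any effect of the compound itself.

If the decline depends on TIR1 and accompanies loss of the gut signal, I will report that the intestinal transporter supports oocyte production non-autonomously in this rescued strain. I see no reason to build a sun-1p line, since it would have nothing to deplete. I can start synchronizing worms today.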